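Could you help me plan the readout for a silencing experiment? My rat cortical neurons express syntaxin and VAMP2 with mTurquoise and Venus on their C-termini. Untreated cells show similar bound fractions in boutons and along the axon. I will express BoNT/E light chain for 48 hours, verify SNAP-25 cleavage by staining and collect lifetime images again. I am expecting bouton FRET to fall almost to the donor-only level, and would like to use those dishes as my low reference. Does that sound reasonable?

Yes, go ahead. Silenced boutons retain hotspots when the tags are N-terminal, because those probes detect continued pairing of the two uncleaved SNAREs before fusion. Your tags are on the C-termini, which come together only in post-fusion cis complexes. Those nearly disappear after two days without exocytosis, so both boutons and shafts should approach background. Match acceptor expression between dishes, fit all decays with the same model and confirm the low reference against donor-only cells. You can then report the drop as loss of cis complexes.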